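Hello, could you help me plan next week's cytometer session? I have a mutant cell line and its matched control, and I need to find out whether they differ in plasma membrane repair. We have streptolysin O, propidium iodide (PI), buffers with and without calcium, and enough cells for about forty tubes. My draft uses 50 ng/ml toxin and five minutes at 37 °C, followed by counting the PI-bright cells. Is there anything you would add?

I would change both the challenge and the scoring. Your draft may give a sluggish mutant time to recover, and counting only bright cells misses those left slightly permeable.

For each line, bind 0, 50, 100, 200 and 300 ng/ml on ice for five minutes. Warm one set with calcium for one minute, a second for five minutes, and a third without calcium for one minute. That uses thirty tubes. Return them to ice before a five-minute PI stain.

Most importantly, anchor your cutoff just above each line's live zero-dose peak, around its 99th percentile, and apply it to every dose. Calculate incomplete resealing as 100 × (P − P₀)/(100 − P₀), where P is the percentage past the cutoff and P₀ is its zero-dose value.

Make the one-minute curves your main comparison, watching for intermediate cells or a dim peak creeping upward. The five-minute set shows whether the mutant catches up, and the calcium-free set tests for equal wounding.

This approach has had uneven results across labs, so repeat the run and cross-check it on coverslips.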